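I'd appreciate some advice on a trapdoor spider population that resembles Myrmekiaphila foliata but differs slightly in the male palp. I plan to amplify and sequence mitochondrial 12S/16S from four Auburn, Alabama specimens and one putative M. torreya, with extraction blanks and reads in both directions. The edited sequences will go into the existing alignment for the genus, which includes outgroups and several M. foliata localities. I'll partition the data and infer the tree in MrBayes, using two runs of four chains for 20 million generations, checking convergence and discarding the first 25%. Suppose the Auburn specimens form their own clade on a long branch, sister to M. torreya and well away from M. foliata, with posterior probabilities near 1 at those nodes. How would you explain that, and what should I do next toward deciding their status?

The obvious reading is that the Auburn spiders are a distinct lineage, probably an undescribed species, whose closest sampled relative is M. torreya. Their resemblance to M. foliata would reflect conserved or convergent morphology, which is common in trapdoor spiders.

Could another tree-building method undo that? Long branches can be misplaced, but parsimony is most vulnerable, and your partitioned model already allows for repeated substitutions. Maximum likelihood on the same alignment would very probably recover the same grouping, perhaps with lower support. To make these spiders ordinary M. foliata, a different method would have to overturn several strongly supported nodes and erase a substantial sequence divergence, which is very unlikely.

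The distinct-lineage reading holds, so treat them as a candidate species. Next, compare palps and female spermathecae across more adults and against the types of both species, sample between Auburn and the neighbouring populations, and add nuclear markers, since 12S/16S is one maternally inherited locus. If the palpal difference is consistent and the nuclear data agree, describe the species.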